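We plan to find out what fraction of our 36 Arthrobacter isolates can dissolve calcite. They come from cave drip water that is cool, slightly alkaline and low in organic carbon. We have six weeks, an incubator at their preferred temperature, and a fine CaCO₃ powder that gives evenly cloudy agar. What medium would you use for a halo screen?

The standard worry is patchy chalk making halos unreadable, but your evenly cloudy agar takes care of that.

Think instead about moving organisms from a demanding habitat into an easy assay. A response that depends on the demand can vanish with it. Some mutants of the force-sensing channel PIEZO1 seem insensitive to a drug when resting, yet respond strongly to it during stretch.

For your isolates the natural demand is living on very little carbon, so feeding them all sugar might give too low a fraction. That happens with cave Streptomyces, where glucose on minimal medium can conceal most dissolvers, even though it promotes clearing on dilute nutrient agar. Why it suppresses is unknown, and I can only suspect it in Arthrobacter.

Use, per litre, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g CaCO₃. Pour a second batch with 5 g/l glucose. Spot everything on both, include uninoculated plates, and record growth and halos separately at four weeks. Isolates clearing just one medium will tell you which way sugar acts. Report both fractions, and give the fraction clearing either as a minimum.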